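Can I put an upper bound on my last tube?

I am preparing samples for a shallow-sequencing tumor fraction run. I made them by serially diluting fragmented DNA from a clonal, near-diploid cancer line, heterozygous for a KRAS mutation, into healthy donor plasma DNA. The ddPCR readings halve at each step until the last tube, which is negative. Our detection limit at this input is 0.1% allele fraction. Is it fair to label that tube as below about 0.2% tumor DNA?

Yes, double the limit and use that label. The inference becomes unsafe in patient plasma, where the tumor content is unknown and the tracked mutation may not represent the DNA being shed, or its assay may fail. There, a negative can coexist with substantial genome-wide signal.

You mixed these tubes yourself from one clone. Every tumor genome carries the mutation on one of two copies, and the earlier dilutions show that the assay detects it. No other tumor DNA could be hiding in the tube. Record the bound alongside its nominal dilution and carry on.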